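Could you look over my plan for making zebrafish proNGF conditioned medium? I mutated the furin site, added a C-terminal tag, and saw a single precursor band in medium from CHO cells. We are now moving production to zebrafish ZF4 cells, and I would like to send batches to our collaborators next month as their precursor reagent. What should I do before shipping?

Blot reduced ZF4 medium from vector, wild-type and mutant cultures, with your CHO medium alongside. Proteases vary between hosts, so the CHO result cannot certify these batches. Human GDF15 R193A, for instance, still produces mature-sized protein in Caco-2, perhaps through a backup site. Look throughout your precursor, including mature NGF, for arginines with two residues between them, since a nearby cut could mimic normal maturation. Divide mature signal by mature plus precursor, and compare mutant with wild type in ZF4. Ship it as precursor only if mature protein is negligible. Otherwise, switch producer or construct.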